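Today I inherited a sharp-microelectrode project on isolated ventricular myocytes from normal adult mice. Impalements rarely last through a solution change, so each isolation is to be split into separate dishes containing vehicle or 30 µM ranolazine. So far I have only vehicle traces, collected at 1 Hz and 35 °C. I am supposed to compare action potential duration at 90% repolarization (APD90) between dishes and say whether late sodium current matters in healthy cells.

My first thought is that ranolazine should be clean here, since mice barely use IKr. But that disposes of only one off-target. At this concentration it tends to lengthen mouse APD90 while blocking late current, presumably through other conductances, and changing electrodes will not prevent that. I could wrongly dismiss the current.

I need a third dish containing the more selective eleclazine at 10 µM. I expect shorter action potentials there, which would support a basal contribution.

Without paired baselines, I will calculate 100 × (drug mean − vehicle mean)/vehicle mean for each mouse, matching incubation times. I will compare APD90 − APD25 too, in case only the tail changes.

I also need evidence of block at both drug concentrations. In patched sister cells, I will apply one-second steps from −120 to −20 mV every ten seconds, subtract the sodium-free N-methyl-D-glucamine trace, and divide the charge from 350 to 800 ms by capacitance.

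The evidence behind my expectations is modest, so pilot isolations will determine how many mice I need.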